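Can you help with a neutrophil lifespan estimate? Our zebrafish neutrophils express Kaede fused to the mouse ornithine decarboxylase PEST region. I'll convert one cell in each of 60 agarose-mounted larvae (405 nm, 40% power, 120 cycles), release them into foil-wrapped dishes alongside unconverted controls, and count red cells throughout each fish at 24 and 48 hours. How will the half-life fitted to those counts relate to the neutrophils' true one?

I need the red label to outlast the cell for these counts to measure survival. Ordinary Kaede persists for days, but this version carries the ornithine decarboxylase PEST region, which sends proteins to the proteasome. Conversion creates a single pool of red protein, and everything made afterwards is green.

Such fusions typically have half-lives of roughly two hours in mammalian cells. Allowing for cooler fish and Kaede's tetrameric structure, I might guess two to six hours. Even at six, only about 6% of the red signal remains at 24 hours and 0.4% at 48, and rapid turnover makes the cells dimmer to begin with. If a converted cell starts at ten times the detection limit, it vanishes in roughly 7 to 20 hours. The label would need a half-life of about 15 hours or more to remain visible at the last count. Larval tissue neutrophils, meanwhile, can live for days.

Laser injury could also remove cells, but I would expect that to be minor beside this loss of signal. The foil and unconverted controls address unwanted red background, and neither prevents or reveals degradation.

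I expect the fitted half-life to be much shorter than the true one, mainly reflecting label decay and the detection threshold. There may be so few red cells at 24 hours that no meaningful fit is possible. I would use Kaede without the PEST region. Following a few converted cells hourly in the present line should confirm the problem, with red fading from cells that remain green and motile.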